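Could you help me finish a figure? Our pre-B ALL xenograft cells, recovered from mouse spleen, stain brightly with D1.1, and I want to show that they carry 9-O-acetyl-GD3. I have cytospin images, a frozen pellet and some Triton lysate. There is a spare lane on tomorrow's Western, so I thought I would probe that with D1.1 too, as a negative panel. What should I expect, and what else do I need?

Antibodies to this ganglioside also bind proteins, and protein-bound 9-O-acetyl sialic acid can persist through SDS-PAGE and transfer. Expect that lane to show many bands, probably including one around 75 kDa and one around 100 kDa attributed to sialylated nucleolin. That assignment is indirect for D1.1, so check it by immunoprecipitating nucleolin and blotting with D1.1. Your cytospin signal cannot be credited to the lipid alone. To demonstrate the ganglioside, extract lipids from the pellet without alkaline treatment and add a thin-layer immuno-overlay or mass spectrometry panel.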